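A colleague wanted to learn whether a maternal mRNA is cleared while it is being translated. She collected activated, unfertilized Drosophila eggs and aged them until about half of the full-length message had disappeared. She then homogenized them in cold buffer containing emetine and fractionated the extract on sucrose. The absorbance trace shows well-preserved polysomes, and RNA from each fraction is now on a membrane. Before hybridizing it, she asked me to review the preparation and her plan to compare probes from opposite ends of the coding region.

Hybridize the 5′ and 3′ probes separately and compare them fraction by fraction, just as planned. Shortened RNA that travels with polysomes and is seen only by the 3′ probe is the pattern expected when a nuclease follows ribosomes from the 5′ end.

I considered whether the sample should have been treated differently before lysis. When a gene is being transcribed, a steady stream of intact copies can overwhelm the fragment signal. The remedy there is a transcription block lasting about one half-life, followed by emetine. These eggs are unfertilized, however, and their maternal RNA was deposited during oogenesis. No new copies are replacing those that decay, and she has already sampled midway through clearance. There is no reason to repeat the collection with actinomycin D.

The membrane is suitable to use. She should take both short and long exposures and check that the gel resolves shorter species from the main band. If fragments appear, a routine ribosome-release control will help establish whether ribosomes account for their position in the gradient.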